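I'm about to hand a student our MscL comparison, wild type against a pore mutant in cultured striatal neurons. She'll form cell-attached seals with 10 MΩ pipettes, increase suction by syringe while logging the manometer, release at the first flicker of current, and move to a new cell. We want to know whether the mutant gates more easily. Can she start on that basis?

Her endpoint is the earliest sign of movement in something never stretched before. If a restraint must give before a sensor feels much force, that endpoint largely measures the restraint.

Here it is probably the cytoskeleton, common to both groups, so she could record a sensitive mutant as ordinary. Early flickers are often partial responses, with nearly equal thresholds across variants. On the limited evidence available, a mutation's effect appears only in the full responses that follow repeated suction.

Have her continue through the flickers to about 150 mmHg, release, await recovery, and repeat roughly ten times. She needs several large, low-noise responses that close sharply. Classify the sweeps blind to variant and pressure, keep the two classes apart, and compare each cell's average full threshold.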